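Dear student,

Swap two charged residues in the β2 adrenergic receptor and you have a mutant called "uncoupled". Yet when overexpressed it still gives a substantial calcium response, probably because the cell amplifies the signal from the few receptors reaching its surface.

Likewise, software set to remove all variation from the vowels a speaker hears can leave much of it, probably through tracking and filtering errors. The mechanisms differ, but each label promises a zero that isn't delivered. Now to your project.

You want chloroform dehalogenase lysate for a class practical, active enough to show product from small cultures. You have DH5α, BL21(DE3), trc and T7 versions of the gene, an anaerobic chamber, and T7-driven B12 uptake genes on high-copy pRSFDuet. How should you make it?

The uptake plasmid invites a similar label: "silent without T7 polymerase". But faint background transcription, multiplied over many copies, probably suffices, as a few receptors do. Believing the label would make you either drop the helper or choose BL21(DE3), losing activity both ways.

Use trc in DH5α. No analogy predicts this, and the evidence is limited, but that host can substantially outperform BL21(DE3) on native uptake alone. Add the helper for roughly twice the cobalt loading and activity. Give 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce overnight at 15 °C with 1 mM IPTG, staying anoxic thereafter.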